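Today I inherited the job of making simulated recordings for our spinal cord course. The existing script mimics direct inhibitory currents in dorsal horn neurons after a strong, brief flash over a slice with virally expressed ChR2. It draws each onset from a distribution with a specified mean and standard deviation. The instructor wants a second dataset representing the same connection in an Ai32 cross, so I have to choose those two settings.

I will raise the mean and keep the standard deviation. Multiplying all the onsets by a factor would be easy, but it would stretch their spread too. Lower opsin expression plausibly adds a repeatable wait before axons fire under strong light, so my rule is new onset = freshly drawn viral onset + c, with c constant. The two jitter distributions should then overlap. I will take c from pilot recordings and check their single-sweep standard deviations as well, because I am borrowing this expectation from a different pathway.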